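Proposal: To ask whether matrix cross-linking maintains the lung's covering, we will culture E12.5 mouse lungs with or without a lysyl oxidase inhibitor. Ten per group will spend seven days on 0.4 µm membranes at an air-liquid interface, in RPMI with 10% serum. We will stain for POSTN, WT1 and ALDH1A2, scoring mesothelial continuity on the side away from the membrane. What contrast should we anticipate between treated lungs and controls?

Review: Any prediction here rests on a baseline imported from the embryo, namely that untreated samples will show the familiar pattern. Culture can preserve some markers and disrupt others, even two belonging to one cell type. If the chosen marker is among the casualties, the control already looks like the hoped-for phenotype.

I would anticipate an unreliable outline in both of your groups, with no interpretable contrast. Without close attention to controls, you could blame the inhibitor for the gaps. With equally poor staining in both, you could wrongly declare it harmless.

WT1 and ALDH1A2 both depart from their in vivo patterns in week-long lung explants, and choosing the exposed side does not secure a scorable layer. This rests on limited qualitative evidence, with the onset and cause unknown. POSTN should look broadly normal in controls, but that cannot vouch for the other two.

Since mesothelium is your main endpoint, please add a preliminary time course of untreated explants from explantation to day seven, stained alongside uncultured E14.5 lung. Adopt a shorter culture only if independent, blinded controls score as continuous at that age. Failing that, validate a mesothelial lineage label or move the question to uncultured lungs, and drop the day-seven continuity score.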